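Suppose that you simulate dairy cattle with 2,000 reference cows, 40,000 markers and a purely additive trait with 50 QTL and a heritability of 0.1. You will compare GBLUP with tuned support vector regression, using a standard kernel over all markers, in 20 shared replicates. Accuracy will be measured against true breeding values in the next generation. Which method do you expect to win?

Model answer: Only a few of many inputs affect this outcome, which can handicap a model that gives them all equal standing. To profit from that, a rival probably needs some way of singling out the important inputs. A tuned random forest has one in its choice of splits, and can beat GBLUP at about 50 additive QTL, particularly with few records and low heritability.

The rival here, though, is support vector regression. Its standard kernel measures similarity between cows across all markers, much as GBLUP's relationship matrix does, without selecting those near large QTL. In additive livestock simulations it runs slightly behind GBLUP, even when QTL are few.

I therefore expect the conventional result, a narrow win for GBLUP. I would run the comparison as planned and report the mean paired difference with its standard error.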